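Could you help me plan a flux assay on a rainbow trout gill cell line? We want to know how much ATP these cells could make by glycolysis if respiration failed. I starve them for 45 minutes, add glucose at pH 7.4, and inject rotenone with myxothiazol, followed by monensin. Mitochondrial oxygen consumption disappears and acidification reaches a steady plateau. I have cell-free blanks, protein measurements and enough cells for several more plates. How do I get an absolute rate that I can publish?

The most useful addition is a set of wells containing cells but no sugar. Your plateau may include a background that survives the usual corrections and looks like glycolysis. Allow for something near a sixth of the glucose signal, though the evidence is limited and trout cells may differ. Its source has not been identified.

On your next plates, run glutamine alone and pyruvate alone beside the glucose wells and blanks. Keep starvation, injections and read times identical. These controls must receive all the drugs, since glutamine wells can read zero until then.

Subtract the blanks and divide each acidification rate, in mpH/min, by the buffering power of its medium, in mpH/pmol H⁺. Next remove respiratory acid, about 0.95 times mitochondrial oxygen consumption for glucose at your pH. At your fully inhibited plateau, this removes nothing. Convert at one ATP per proton and normalize to protein, remembering that this assumes negligible growth and is fully validated only for glucose.

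Publish the glucose value G, each sugar-free value B, and B/G. Describe B as apparent capacity, without claiming that these fuels feed glycolysis. Also give G − B, worked out separately for each independent experiment, to show how much lower the capacity could be. This is not a validated correction, because it assumes an equal background with glucose. Leave your pre-drug rates alone.

If you add the glycolytic and oxidative maxima to get total capacity, or calculate flexibility indices, do so with and without B and rely on conclusions common to both.

Since you want an absolute rate, finish by measuring lactate release and proton production over one shared interval in glucose and glutamine wells. Pyruvate is unsuitable because it can yield lactate without net acid. If acid exceeds lactate by about B with glucose, subtraction gains support. If they match, that argues for keeping G.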